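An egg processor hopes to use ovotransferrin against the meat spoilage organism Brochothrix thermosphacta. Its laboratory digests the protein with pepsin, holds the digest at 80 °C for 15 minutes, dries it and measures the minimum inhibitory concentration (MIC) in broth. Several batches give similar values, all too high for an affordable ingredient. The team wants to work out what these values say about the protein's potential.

An MIC is reached when the dose supplies enough activity to restrain growth. Call that required activity T, and let digestion yield activity A per milligram of starting protein. If a fraction s survives the stopping step, a simple model gives:

MIC = T/(A × s).

A high MIC can thus mean either a poor digest or poor survival of its activity. Batches stopped identically cannot distinguish the two. With lactoferrin, heating can cost around twentyfold in potency despite the heat stability of lactoferricin, possibly because larger fragments or peptide combinations do the work. That figure rests on slender evidence and may not carry over to ovotransferrin.

Two halves of one digest share T and A, so these cancel:

R = MIC after heat/MIC after pH stop = s(pH)/s(heat).

Measure R as follows.

1. Digest 5% (w/v) protein for four hours at pH 3.0 and 37 °C, with pepsin at 3% of the protein mass. Confirm breakdown by SDS-PAGE.
2. Halve the digest. Gradually stir 1 M NaOH into one half until the pH remains at 8.0, which inactivates pepsin without heat.
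3. Hold the other half at 80 °C for 15 minutes, cool it, and bring it to the same pH and salt level.
4. Freeze-dry each half whole, since fractionation can also lose activity.
5. Determine both MICs as starting protein, with one endpoint, such as at least 50% growth inhibition. Include undigested ovotransferrin and an enzyme blank with matching salt.
6. Calculate R, and repeat with independent digests.

An R consistently at four or above suggests that heating concealed potency. An R of two is within the assay's scatter. Compare the unheated MIC with the affordable dose before abandoning the protein. If it passes, confirm activity in the meat itself, including any cooking after addition.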